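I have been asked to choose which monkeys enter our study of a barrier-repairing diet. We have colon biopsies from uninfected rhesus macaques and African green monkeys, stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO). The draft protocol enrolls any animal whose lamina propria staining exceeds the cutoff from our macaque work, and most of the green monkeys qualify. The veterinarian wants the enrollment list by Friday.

The cutoff came from macaques, and it is mostly selecting another species. Healthy green monkeys carry more colonic LPS and MPO than healthy rhesus, as much as some rhesus with chronic SIV, while their epithelium is intact and their peripheral nodes are almost free of LPS. I could be enrolling animals with nothing to repair.

I need a healthy reference range for each species, so I will calculate 100 × positive area / tissue area over about ten fields at 200× per animal. Then I will stain claudin-3, trace three or four stitched stretches at 100×, and calculate the percentage of epithelial length that is damaged. I will also request axillary node sections for LPS-core and E. coli staining, and check plasma LPS, soluble CD14 and intestinal fatty acid-binding protein.

An animal qualifies if it exceeds its own species' range and shows breaks and spread beyond the gut. The green monkey baseline rests on limited evidence, so I must confirm it in our colony. Friday's list may be very short.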